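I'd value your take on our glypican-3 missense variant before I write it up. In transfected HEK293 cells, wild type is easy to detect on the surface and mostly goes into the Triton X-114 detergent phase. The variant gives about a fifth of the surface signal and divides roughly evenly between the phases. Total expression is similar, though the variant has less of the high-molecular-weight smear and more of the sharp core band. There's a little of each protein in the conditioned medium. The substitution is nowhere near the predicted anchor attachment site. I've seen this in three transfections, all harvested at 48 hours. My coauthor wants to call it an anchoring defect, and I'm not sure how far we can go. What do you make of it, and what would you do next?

I wouldn't call it an anchoring defect yet. Misfolding with ER retention is likelier: heparan sulfate is built in the Golgi, so less smear, more core and less surface protein all fit. The phase shift deserves following up, but it could reflect unprocessed precursor from overexpression, or aggregation, which can keep anchored protein aqueous, probably by burying the lipid. Failed anchoring often increases secretion, which you haven't obviously seen, although retention could mask that.

I'd do these in order:

1. Digest lysates with Endo H and PNGase F. A largely Endo H-sensitive variant core supports ER retention, which you can confirm by calnexin co-staining.
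2. Repeat the partitioning with and without PI-PLC, and compare core bands, since heparan sulfate itself favours the aqueous phase. To check for masking, also denature some lysate in 3 M guanidine for 45 minutes, dilute sixfold and separate. Remove the aqueous phase and dilute the detergent phase twelvefold before digesting, since even 0.5 M guanidine can block PI-PLC. PI-PLC-dependent loss from the detergent phase shows that pool is anchored. Include wild type and a construct lacking the GPI signal.
3. Quantify medium against lysate after heparinase treatment, which collapses the smear. Disproportionate secretion would support your coauthor.
4. Repeat at 24 hours with about a quarter of the DNA. If the partitioning difference disappears, overload is the likely explanation.

If the variant core still stays aqueous after denaturation while wild-type core doesn't, you have a case for impaired anchoring, possibly secondary to misfolding. For now, I'd write that the variant "reduces cell surface expression and glycan maturation, consistent with impaired trafficking."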